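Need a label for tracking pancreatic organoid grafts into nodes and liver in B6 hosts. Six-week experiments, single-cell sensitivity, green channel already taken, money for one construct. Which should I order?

Order a lentiviral H2B-mScarlet-I construct with an EF1α promoter. Bright red nuclei are easy to count against liver autofluorescence, and EF1α is less prone to silencing than CMV. H2B-mCherry is a good substitute if you can get it cheaper. Luciferase is better for following burden in live mice, but standard imaging won't find single cells.

Transduce dissociated organoids at low multiplicity, aiming for about 30% positive, then sort a uniformly bright pool. Sorting lets you omit a resistance gene, which is another foreign antigen. Check that expression holds over several passages.

The main risk over six weeks is immunity to the reporter, which can eliminate labelled cells or select dim ones even in B6. Pilot labelled against parental organoids in three to five mice each, comparing growth and label retention. If rejection appears, use hosts tolerant to your reporter, or Rag1 knockouts if you can do without adaptive immunity.

Fix in 4% PFA, about four hours for nodes and overnight for liver slices, then cryoprotect and section. Count only red signal that coincides with a DAPI-stained nucleus, and confirm with CK19 in far red. Macrophages and follicular dendritic cells can hold released reporter and mimic deposits in draining nodes, which is the best reason to choose a nuclear label. An H2B fusion may still be captured, so if you see a red meshwork in follicles, stain an adjacent section for CD21/35 and exclude signal that follows those networks.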